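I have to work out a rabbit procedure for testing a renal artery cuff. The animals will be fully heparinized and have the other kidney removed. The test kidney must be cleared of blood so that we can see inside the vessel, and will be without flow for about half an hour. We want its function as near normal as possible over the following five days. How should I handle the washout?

Clotting behind the clamp is what everyone will ask about, but the heparin covers that.

What I notice is that clearing an organ means filling it with something else, and leaving that in place while its cells have almost no energy. Cells that can't pump ions are at the mercy of their surroundings. Chilling slows their demands, but needn't make up for a badly composed medium.

For me, the medium will be whatever is in the syringe. If I reach for cold saline because the interval is short, I may add tubular injury, and we would count the high creatinine against the cuff.

In rats, a 4 °C saline flush can leave worse, more persistent damage than 30 minutes spent warm and blood-filled, probably because unbuffered sodium chloride promotes swelling. It is no better at 4 °C than at 15 °C. Histidine-tryptophan-ketoglutarate (HTK) solution does less harm, particularly at 4 °C. The rat findings aren't consistent across labs, and I can only suspect that rabbits respond alike.

I'll therefore start with HTK at 4 °C. Before fitting any cuffs, I'll compare it with cold saline under identical surgery, alongside unflushed kidneys clamped for the same time. Creatinine and urea at baseline and on days 1, 3 and 5, with necrosis scored at the end, should show whether the fluid matters in our rabbits.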